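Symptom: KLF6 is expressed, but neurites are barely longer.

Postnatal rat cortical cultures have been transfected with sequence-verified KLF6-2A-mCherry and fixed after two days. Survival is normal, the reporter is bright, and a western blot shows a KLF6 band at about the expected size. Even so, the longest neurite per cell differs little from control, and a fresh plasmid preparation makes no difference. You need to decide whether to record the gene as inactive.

Likely cause: The linked design can cost KLF6 roughly two thirds of its effect. Success with the related VP16-KLF7 in this format is no guarantee, and neither fluorescence nor a band measures activity. The mechanism is unknown. Residues left by 2A, incomplete separation and reduced expression are all possible.

Remedy: Repeat the assay with untagged KLF6 before recording a negative.

1. Put wildtype KLF6, ending at its own stop codon, in a CMV vector. Use EBFP in that vector as the control.
2. Add a separate EGFP plasmid at one part to four, such as 0.2 µg reporter plus 0.8 µg test or control plasmid per microgram. Match total DNA.
3. Use neurons from around day 7, since faster growth in younger cells may obscure the benefit.
4. Confirm by immunostaining that green neurons have elevated KLF6.
5. After two to three days, trace at least 200 green neurons per condition, and compare culture means from three or more litters.

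Verification: The size of the penalty is not well established. Include the original plasmid and calculate its retained activity as (linked − control)/(untagged − control). Keep it only if the value is near one.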